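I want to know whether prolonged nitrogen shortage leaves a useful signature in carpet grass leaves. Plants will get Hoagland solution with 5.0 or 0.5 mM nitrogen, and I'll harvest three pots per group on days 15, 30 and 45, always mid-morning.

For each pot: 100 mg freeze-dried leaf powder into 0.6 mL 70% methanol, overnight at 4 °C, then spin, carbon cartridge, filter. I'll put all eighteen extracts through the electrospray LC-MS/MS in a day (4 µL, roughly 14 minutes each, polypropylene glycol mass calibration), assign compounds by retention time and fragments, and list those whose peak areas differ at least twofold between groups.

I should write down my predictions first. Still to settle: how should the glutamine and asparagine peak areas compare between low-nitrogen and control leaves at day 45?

Electrospray peak area roughly tracks a compound's concentration in similar extracts, and each of these represents the same dry mass of leaf. Glutamine is the first product of ammonium assimilation, while asparagine stores and transports surplus nitrogen. Both pools shrink when supply falls short of demand, as it should after 45 days on a tenth of the nitrogen.

Could the instrument's response wander enough to create or hide that difference? Polypropylene glycol calibrates mass, so it won't correct sensitivity. However, eighteen 14-minute injections take just over four hours, during which a working instrument typically varies by roughly 10–20%. That is well short of my twofold cutoff, and smaller still beside the change I expect in these amino acids. Both groups share the session, and mixing their injection order spreads any drift between them.

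My prediction for day 45 is that glutamine and asparagine peak areas will both be much lower in low-nitrogen leaves, probably by severalfold or more. Both should make the twofold list, with asparagine possibly falling further.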